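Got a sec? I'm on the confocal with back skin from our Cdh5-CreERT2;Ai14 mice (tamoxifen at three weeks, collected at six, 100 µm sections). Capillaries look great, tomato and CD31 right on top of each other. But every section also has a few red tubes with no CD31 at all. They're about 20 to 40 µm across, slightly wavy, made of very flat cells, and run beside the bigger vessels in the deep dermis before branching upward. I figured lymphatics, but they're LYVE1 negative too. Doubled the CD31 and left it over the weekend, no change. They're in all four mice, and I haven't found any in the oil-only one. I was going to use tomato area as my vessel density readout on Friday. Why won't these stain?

My best bet is that they're small nerves, with tomato in the perineurium. That sheath is a tube of very flat cells that can express VE-cadherin but lacks CD31, and the wavy course beside larger vessels fits. Collecting lymphatics are the runner-up, since they can lack LYVE1, but they usually retain some CD31. Your oil control argues against leak or autofluorescence.

1. While you're on the confocal, take a high-magnification stack with transmitted light or reflectance, plus DAPI if present. A nerve is filled with wavy fibers and elongated nuclei, whereas a lymphatic has a lumen, sometimes collapsed.
2. Stain a spare section for beta-III tubulin or PGP9.5 in far red, starting around 1:500 overnight with 0.3% Triton. Axons inside the red sleeve settle it, and GLUT1 or claudin-1 can confirm perineurium.
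3. If there are no axons, try PROX1 for lymphatics. Podoplanin is less helpful because perineurium can express it too.

For Friday, measure CD31 area or tomato within a CD31 mask, excluding LYVE1-positive lymphatics if you want only blood vessels. Tomato alone will overestimate density, and your existing images should do for the reanalysis. If these are nerves, remember that any knockout made with this driver may also delete in their sheaths.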